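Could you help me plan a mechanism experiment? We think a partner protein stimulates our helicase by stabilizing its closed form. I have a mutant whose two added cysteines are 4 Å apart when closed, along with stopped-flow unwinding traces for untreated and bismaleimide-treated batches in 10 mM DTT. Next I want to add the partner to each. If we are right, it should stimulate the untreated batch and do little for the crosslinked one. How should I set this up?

Establish an unlocked control by titrating DTT alongside your crosslinked enzyme before you add any partner. Assume that the untreated batch is already held closed, because cysteines at that spacing can form their own disulfide and 10 mM DTT may leave it intact. The partner would then have little to stimulate in either batch, and you could reject a correct mechanism.

1. Set acquisition for fast unwinding even without crosslinker. Explore 10–500 nM helicase and cover the first minute densely. Long, blunt DNA may require single-stranded DNA binding protein.

2. Remake the crosslinked batch unless it was fully reduced, cleared of reductant and reacted at once. Maleimides cannot bridge cysteines that are already bonded.

3. Record both batches and wild type with fresh DTT at 0, 10, 25, 50, 100 and 150 mm concentrations (millimolar). Bismaleimide withstands DTT, so selective slowing of the untreated batch implicates a disulfide. Slowing of all three implicates general inhibition.

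4. Plot untreated activity over crosslinked activity, and adopt the smallest dose and incubation time that reach the low plateau. Try 100 mM for 30–60 minutes at pH 8 and room temperature first, although this recipe is unvalidated.

5. Put the chosen concentration in both syringes for both batches, since dilution may permit reoxidation. Check that the partner still stimulates wild type in it. If it does not, use a matched single-cysteine helicase in your normal buffer as the unlocked control.

6. Confirm the cysteines are free in the final mixture by quenching with acid, alkylating under denaturing conditions and analyzing by mass spectrometry.

Now measure each sample with and without partner. Stimulation of the verified unlocked enzyme, with little effect on the crosslinked enzyme, would support your model.

Do not be surprised if unlocking takes more than 50 mM. Support for that value is indirect and limited to one helicase under different conditions, so let steps 3 and 6 decide.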